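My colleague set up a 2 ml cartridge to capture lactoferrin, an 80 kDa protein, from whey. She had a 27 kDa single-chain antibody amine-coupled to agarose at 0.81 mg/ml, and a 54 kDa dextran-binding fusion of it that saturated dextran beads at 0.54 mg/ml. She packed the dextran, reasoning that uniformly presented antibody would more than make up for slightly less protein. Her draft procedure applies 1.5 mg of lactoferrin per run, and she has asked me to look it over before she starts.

The planned load will probably overrun this cartridge. Her reasoning considers the performance of each antibody, but a fixed bed also requires a count of the antibodies inside it. I would revise the procedure as follows.

First, put the loadings in molar terms, using the full mass of each construct. The agarose carries 0.81 ÷ 27 × 1,000 = 30 nmol/ml, while the dextran carries 0.54 ÷ 54 × 1,000 = 10 nmol/ml. What looked like slightly less protein is a threefold drop in binding sites. The dextran is saturated, so offering it more fusion will not close the gap.

Second, multiply density by targets bound per antibody. Each has one site. Provisional efficiencies of 0.5 for amine coupling and 0.75 for anchoring give 15 and 7.5 nmol of lactoferrin per ml. Multiplying by 80 ÷ 1,000 gives 1.2 and 0.6 mg/ml. The randomly coupled resin should thus hold about twice as much, despite wasting more of its sites.

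Third, allow for how the resin will be run. Leaving the dextran half saturated, so that detached fusion can rebind, would cut it to about 0.3 mg/ml.

Fourth, scale to 2 ml and keep a 20% margin. The working loads are about 1.9 mg on agarose and just under 1 mg on saturated dextran. She should repack with agarose, which should accommodate her 1.5 mg.

Finally, verify this, since the efficiencies come from limited experience with streptavidin and coupling may damage this antibody more. She should apply excess lactoferrin, allow 30 minutes of contact, and subtract the amount in the flow-through and washes from the input. Whey contains other proteins, so the assay must be specific for lactoferrin. She should also measure the eluate, because good binding does not ensure good recovery.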